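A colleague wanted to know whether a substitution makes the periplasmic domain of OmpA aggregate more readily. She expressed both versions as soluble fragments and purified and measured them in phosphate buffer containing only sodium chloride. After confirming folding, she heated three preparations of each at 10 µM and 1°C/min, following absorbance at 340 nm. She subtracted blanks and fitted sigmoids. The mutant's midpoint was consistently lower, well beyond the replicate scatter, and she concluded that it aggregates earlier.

Her conclusion is sound. The name OmpA brings to mind a difficulty with barrels held in micelles: samples with the same detergent-to-protein ratio can have different midpoints when their absolute concentrations differ. Additional detergent can apparently more than offset additional protein, which is why such work calls for both fixed-detergent and fixed-ratio series.

These fragments, however, are soluble and were handled in phosphate and salt. There are no micelles to provide protection, so those series have no purpose here. Protein concentration and heating rate can still affect aggregation, and she kept both the same.

She should finish as planned by averaging the fitted midpoints for each version and reporting the difference with a confidence interval based on the independent preparations. The legend should state the buffer, the 10 µM concentration and the 1°C/min ramp. Her wording is also appropriate, because it describes aggregation under these conditions without claiming a change in equilibrium folding stability. No further scans are needed to support it.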